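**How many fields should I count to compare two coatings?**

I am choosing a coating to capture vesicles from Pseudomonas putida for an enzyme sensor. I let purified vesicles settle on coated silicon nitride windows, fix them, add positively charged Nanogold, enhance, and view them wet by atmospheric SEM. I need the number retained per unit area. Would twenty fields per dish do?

**Accepted answer:** Your only contrast comes from surface gold, which can leave vesicles too faint to count however many fields you collect. Load their membranes with metal after enhancement.

Under a hood, washing between treatments, use buffered 2% osmium tetroxide/1.5% potassium ferricyanide, then 1% thiocarbohydrazide, for 20 minutes each. Follow with 30 minutes of 2% osmium tetroxide, overnight 2% uranyl acetate at 4 °C, and 2 minutes of 0.4% lead citrate.

Detection efficiency is unknown, so compare against gold-only dishes, and stain vesicle-free coatings to spot precipitates.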